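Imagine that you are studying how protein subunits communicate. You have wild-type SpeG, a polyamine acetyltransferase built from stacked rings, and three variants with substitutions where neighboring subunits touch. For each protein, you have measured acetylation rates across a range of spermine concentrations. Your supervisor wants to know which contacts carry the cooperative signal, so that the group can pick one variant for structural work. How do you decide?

Most of us would dilute each protein in buffer, add it last, and compare Hill coefficients. Unfortunately, that procedure can produce the very sigmoid we hope to explain. Spermine also binds between the subunits, ordering a loop and altering assembly. SpeG that has already met spermine can give a plain hyperbola and something like a thousand times the catalytic efficiency. Your variants might simply differ in how readily they become primed.

So before assigning any contact a role, measure again with spermine present all along. Put 4 mM in the stored enzyme and 0.4 mM in the 40× working stock, and count the resulting 10 µM in your final concentrations. Let the protein sit at each test concentration until extra waiting leaves the rate unchanged. Only then add acetyl-CoA, keeping consumption around 10%.

Now ask whether a free Hill coefficient really fits better than a coefficient of one. The priming mechanism remains unproven, so run every protein unprimed too, with detergent, temperature, and concentrations matched. Choose your variant from those paired curves.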